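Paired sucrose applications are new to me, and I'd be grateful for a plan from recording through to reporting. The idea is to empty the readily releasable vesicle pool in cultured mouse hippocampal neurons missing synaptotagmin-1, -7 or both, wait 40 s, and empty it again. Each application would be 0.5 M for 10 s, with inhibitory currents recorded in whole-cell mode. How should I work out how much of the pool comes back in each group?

Build the plan around access resistance, the electrical resistance between pipette and cell. In these single- and double-deficient cultures alike, it is about twice as high by the second application. On electrical grounds, simply dividing the charges should therefore underestimate recovery.

First, cancel pipette capacitance. Deliver a 5 mV hyperpolarizing step 100 ms ahead of each application, and divide its size by the peak capacitive current. Tabulate both resistances and their ratio for every group.

If resistance climbs, run fresh cells with isotonic solution. A climb there too means you should attend to solution delivery or patch stability. One confined to sucrose implicates the sucrose solution.

Whether or not it climbs, calculate each response's voltage error by multiplying current, I, by uncompensated resistance, R. Set this against the driving force, V, which is holding minus reversal potential. For instance, 1 nA through 20 MΩ would cost 20 mV.

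Where errors are appreciable, the first thing to try is series resistance compensation, readjusted for each application. Also convert every point to I/(1 − IR/V), using magnitudes, and only then subtract the steady current and integrate. This treats the conductance as linear and leaves out dendritic errors and resistance changes within a pulse.

Finally, compare rises and errors between identically recorded groups, since bigger currents should suffer more from the same rise. If both match, uncorrected ratios give a rough comparison. If either differs, accept only conclusions that withstand the correction. Write "relative recovery at 40 s", reserving "fraction refilled" for recordings with negligible errors in both responses.

"Do we actually know what makes the resistance go up?"

The cause isn't settled. Hypertonic stress is the best guess, but flowing solution could be disturbing the pipette instead. The predicted distortion is the same either way, so put both test steps into your protocol before patching the first cell.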